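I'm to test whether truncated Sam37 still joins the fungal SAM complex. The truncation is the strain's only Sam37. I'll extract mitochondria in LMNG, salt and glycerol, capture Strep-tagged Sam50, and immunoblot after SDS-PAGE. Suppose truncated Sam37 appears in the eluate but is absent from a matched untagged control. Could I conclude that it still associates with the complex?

Sticking to the resin is the obvious objection, but the blank untagged control would dispose of that.

I am also releasing membrane complexes into a solution where copies can cling together artificially. That misleads whenever the answer rests on particle size or shape. SAM forms inverted, open-gated dimers in detergent, so for structural work I would use 200 mM arginine from solubilization through elution, omit it for size exclusion, and check by blue-native PAGE.

My question, however, is only whether a subunit comes along. Joining two complexes through their barrels cannot supply a subunit that neither carries. Dimers may well form, but the band would still mean that truncated Sam37 associates with SAM. I'll use the ordinary buffer and draw that conclusion.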